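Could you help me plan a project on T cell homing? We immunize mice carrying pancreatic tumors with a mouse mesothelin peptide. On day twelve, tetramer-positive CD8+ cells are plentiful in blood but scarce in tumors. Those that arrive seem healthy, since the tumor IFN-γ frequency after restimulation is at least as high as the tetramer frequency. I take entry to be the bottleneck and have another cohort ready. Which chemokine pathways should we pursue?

The usual reading takes tetramer binders as everyone who arrived and IFN-γ producers as the healthy share, but tetramer can miss recently primed self-reactive cells in tumors. Abundant peptide may still activate those cells. An impaired population can therefore look small and healthy, so test that before choosing chemokines.

1. Collect blood, perfuse, and take tumor and spleen. Digest spleen like tumor to expose processing artifacts.
2. Stain one unstimulated aliquot with tetramer. Give another 1 µg/mL peptide for five hours, adding brefeldin A after one hour. Keep CD3-low and CD8-low cells.
3. Subtract background and divide the tetramer percentage by the IFN-γ percentage. A result under one in tumor, with blood near one, points to undercounting.
4. Run tenfold peptide dilutions, normalize to each sample's top dose, and confirm a plateau. Compare responders' IFN-γ intensity, TNF-α, and CD107a across tissues.

The evidence comes from one model and supplies no correction factor. If tumor responders are scarce but vigorous, pursue homing. If they are insensitive and weak, address local dysfunction too.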